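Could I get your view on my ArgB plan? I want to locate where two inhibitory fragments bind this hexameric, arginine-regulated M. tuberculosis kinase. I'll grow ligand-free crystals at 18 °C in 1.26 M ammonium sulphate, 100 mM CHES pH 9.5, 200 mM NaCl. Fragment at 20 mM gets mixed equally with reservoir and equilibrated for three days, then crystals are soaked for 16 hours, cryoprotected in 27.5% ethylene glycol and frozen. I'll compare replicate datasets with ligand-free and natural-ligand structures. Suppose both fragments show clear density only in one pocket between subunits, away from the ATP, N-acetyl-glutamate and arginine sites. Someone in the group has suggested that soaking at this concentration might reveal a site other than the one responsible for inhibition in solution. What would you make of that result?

Your soak contains 10 mM fragment, rising towards 20 mM if the drop concentrates. That would fill a site with a Kd of 1 mM to roughly 90 to 95%, and even a 10 mM site about halfway, so incidental binding is possible. But high concentration fills the inhibitory site too, and 16 hours comfortably exceeds the minutes to hours usually needed to penetrate a crystal. Promiscuous binding should give you extra sites, whereas you see the same single pocket for both fragments.

For your colleague to be right, the real site would have to be hidden for both compounds. Lattice constraints, pH 9.5 or molar sulphate competing at anion sites could do that, but a site with a solution Kd of 1 mM or better would need weakening some fiftyfold or more to look empty. Nothing here points to that, especially if natural ligands can be soaked into this crystal form.

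I would take the intersubunit pocket as the likely inhibitory site, acting allosterically, which suits a hexamer already regulated through conformational change. A pocket mutation that preserves activity but weakens inhibition would confirm the link, and you can reasonably design from these structures meanwhile.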